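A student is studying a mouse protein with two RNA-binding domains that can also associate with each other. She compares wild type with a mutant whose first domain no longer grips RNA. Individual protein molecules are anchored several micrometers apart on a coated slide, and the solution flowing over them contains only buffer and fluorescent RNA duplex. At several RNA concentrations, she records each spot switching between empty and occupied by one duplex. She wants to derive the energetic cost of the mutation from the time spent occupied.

The proteins are anchored singly, with none in solution, so they cannot recruit partners. In a gel shift, disabling one domain of a self-associating protein can yield a larger multimeric complex, which is why sizing must precede any energetic interpretation. Here every event involves one protein and one RNA, and the standard derivation applies.

At free RNA concentration c, an empty protein binds at rate kon × c, and an occupied protein releases RNA at rate koff. Let f be the fraction of time occupied. At equilibrium the two flows balance:

kon × c × (1 − f) = koff × f.

Defining Kd = koff/kon and rearranging gives f = c/(Kd + c). She should fit this curve for each variant, after the usual corrections for bleaching and missed brief events.

The standard binding free energy is RT ln(Kd/1 M), where R is the gas constant and T is absolute temperature. Subtracting wild type from mutant gives

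ΔΔG = RT ln[Kd(mutant)/Kd(wild type)].

She can report this directly as the mutation's cost for the tethered protein.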